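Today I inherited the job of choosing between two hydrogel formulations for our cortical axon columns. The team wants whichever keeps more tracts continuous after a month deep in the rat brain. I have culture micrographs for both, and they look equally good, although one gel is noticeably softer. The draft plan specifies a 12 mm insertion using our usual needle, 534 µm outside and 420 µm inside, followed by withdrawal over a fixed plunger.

My ranking will reflect survival only if both kinds arrive intact. What happens before release? The needle goes down uncovered, and even that little hole can let in enough brain to shove cell bodies and axons together. If the softer gel suffers more, I might reject it for a surgical reason. Placing it right at the tip leaves it squeezed against the plunger anyway. I want the opening covered until it reaches the target.

I'll order polyurethane tubing with a 559 µm interior and 686 µm exterior. Pieces around 20 mm long should give me something to hold above the skull, provided I keep some shaft bare for sliding. I'll shut one end with our bag sealer, pare the seam to 0.5 mm, and make three cuts through it in line with the tube. Those let air out and start the tear. Then I'll rehearse in a phantom, altering seam and cuts until insertion leaves them closed and a mild pull opens them.

On the day, I load each column with its deep end tipward, slip on a sterile sheath, open the dura, and go all the way down. I fasten the needle firmly and raise the sheath with forceps to pop the seam. With a second arm pinning the plunger, I bring needle and sheath out.

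I have only thin, qualitative grounds for trusting this, so each formulation gets a few rats euthanised right away. Thin sections could drag out the cores. I'll take whole-track 2 mm slabs, give each antibody about a week, clear them, and collect confocal stacks. Against the micrographs, I need to see cell bodies still in their own zone and axons running the whole lumen. Surviving gel proves little.

Both groups will have tracks about 150 µm wider. I'll also budget for perhaps half the tracts losing continuity despite clean placement.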